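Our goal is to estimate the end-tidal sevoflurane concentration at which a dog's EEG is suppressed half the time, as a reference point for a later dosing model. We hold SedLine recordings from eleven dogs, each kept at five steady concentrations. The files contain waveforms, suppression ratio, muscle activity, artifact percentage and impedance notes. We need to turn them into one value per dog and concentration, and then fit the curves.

Score suppression from the raw trace before removing flagged time, reading it alongside the monitor's suppression ratio and muscle activity. Retain nearly flat stretches with quiet muscles and acceptable impedance, because SedLine sometimes calls these artifact.

To see why this matters, let s be the fraction of time truly suppressed. Suppose a fraction a of suppressed time and a fraction b of other time are flagged. Deleting flagged time leaves this apparent suppression:

s(1 − a) / [s(1 − a) + (1 − s)(1 − b)]

This falls below s when a exceeds b. If s and a are both one half and b is zero, it equals one third, which pushes your estimated concentration too high.

No fixed correction works, because a can also be near zero during heavy suppression. Limited evidence puts average artifact at peak suppression above awake values for sevoflurane but below them for isoflurane and propofol, for unknown reasons.

Therefore, calculate 100 × suppressed time / total time for each dog and concentration, omitting only unreadable signal. Fit each dog's curve and find its 50% crossing. Refit without flagged time, and report the shift and the time lost.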